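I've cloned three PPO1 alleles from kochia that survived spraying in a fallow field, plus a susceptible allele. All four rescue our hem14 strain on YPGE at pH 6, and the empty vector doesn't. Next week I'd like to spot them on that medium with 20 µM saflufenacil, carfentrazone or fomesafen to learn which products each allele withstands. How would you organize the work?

First find conditions that stop your susceptible strain. At 20 µM, all four could grow, because plates can require 200–600 times the enzyme IC50. Your single medium also handicaps saflufenacil, which works better in acid, whereas carfentrazone works worse.

1. Make YPGE at both pH 3 and pH 6. Add acid once the autoclaved medium has cooled, or the agar will degrade.
2. From 100 mM DMSO stocks, add 5 mL per liter for 500 µM saflufenacil or 1 mL for 100 µM carfentrazone. Include half and double doses, watching for precipitate.
3. Spot the susceptible strain at both pH values, alongside herbicide-free plates matched for pH and DMSO. Expect pH 3 to suit saflufenacil and pH 6 to suit carfentrazone, although these starting points are only narrowly tested.
4. Where susceptible growth almost disappears, compare all alleles using about four independent transformants each, scored against their own controls.

Pilot fomesafen too, but it may leave yeast unharmed even at 500 µM. If so, take that question to enzyme assays or sprayed plants.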